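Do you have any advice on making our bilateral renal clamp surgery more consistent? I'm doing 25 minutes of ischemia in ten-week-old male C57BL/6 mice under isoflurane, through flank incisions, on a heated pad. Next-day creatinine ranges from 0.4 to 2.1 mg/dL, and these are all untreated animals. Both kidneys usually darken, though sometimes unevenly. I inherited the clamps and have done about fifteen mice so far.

My best bet is body temperature, with incomplete clamping a close second. A degree or so changes injury substantially, and a heated pad alone won't control it. Use a rectal probe with feedback, stabilize at 36.5 to 37°C before clamping, and keep the kidneys tucked inside under warm, moist gauze.

Uneven darkening suggests a weak clamp, trapped fat or a missed arterial branch. Buy a new matched pair of microvascular clamps, clear the hilar fat gently, and cover the whole pedicle. Each kidney should turn uniformly dusky within a few minutes and pink up promptly on release. Time each side separately, and make failure of either check a predefined exclusion.

Dehydration adds scatter too, so give 0.5 to 1 mL of warm saline subcutaneously and keep analgesia, anesthesia duration and warmed recovery consistent. Bleed at exactly 24 hours and measure creatinine enzymatically or by LC-MS, since Jaffe assays overread in mice.

For the next six mice, log temperature and photograph both kidneys. Low creatinine with patchy kidneys implicates clamping, while values that track temperature implicate heating. Plot your first fifteen in surgical order too, as you're still on the learning curve. If the spread persists, have an experienced surgeon watch you before changing the ischemia time.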